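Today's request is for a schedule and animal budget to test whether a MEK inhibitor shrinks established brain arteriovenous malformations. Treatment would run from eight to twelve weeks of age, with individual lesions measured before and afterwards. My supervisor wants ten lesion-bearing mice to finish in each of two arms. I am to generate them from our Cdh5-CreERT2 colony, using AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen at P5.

First I must set the virus near 3×10⁷ genome copies (GC) per pup, because the drug comparison depends on having adults with separable lesions. I expect about one lesion for every 1.6×10⁷ GC, so that should give two. Borrowing a gene-delivery dose and reducing it to 1×10⁹ GC would give almost sixty, as so few events are needed to start one. Mice could die before treatment, leaving me a selected group of survivors.

That arithmetic has a narrow evidence base. I will reserve time to try our batch at 1×10⁷, 3×10⁷ and 1×10⁸ GC, counting lesions and following survival through week twelve. Throughout, I will pair the retro-orbital injection with 100 µg subcutaneous tamoxifen at P5.

For the budget, Poisson variation suggests that 85% will have something to measure. Guessing 80% survival, I need 20/(0.85 × 0.80), or thirty Cre-positive pups, before adding reserves and empty-vector controls. I will image whole brains at baseline and randomise only mice with confirmed lesions, so that an unaffected animal cannot pass for a cure.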